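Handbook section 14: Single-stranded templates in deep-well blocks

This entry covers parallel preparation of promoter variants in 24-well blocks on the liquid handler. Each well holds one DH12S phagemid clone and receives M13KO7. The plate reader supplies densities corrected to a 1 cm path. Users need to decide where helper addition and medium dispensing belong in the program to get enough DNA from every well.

1. Dispense all medium first, because dilution after infection can wipe out production.
2. Wait for OD600 near 0.6. Output reflects the cells initially infected, so wells infected at 0.05–0.1 deliver several-fold less.
3. Add 3 × OD600 × 8 × 10⁸ pfu per mL. This reaches nearly all cells, making surplus helper useless.
4. After two hours, add kanamycin to 75 µg/mL and shake the same block overnight.
5. Because findings vary among laboratories, first compare early, late and diluted wells at equal helper per cell, running SDS/proteinase K-digested particles on a gel.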